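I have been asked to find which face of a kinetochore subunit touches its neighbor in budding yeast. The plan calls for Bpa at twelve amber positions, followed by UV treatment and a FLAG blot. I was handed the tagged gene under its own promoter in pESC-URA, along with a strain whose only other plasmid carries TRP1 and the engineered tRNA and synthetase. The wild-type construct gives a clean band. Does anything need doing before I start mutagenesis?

The pESC name makes me pause. In pESC-LEU, the marker fragment brings along a leucine tRNA gene, starting 463 nucleotides before LEU2, that is reported to greatly lower Bpa incorporation. With that vector I would delete the HpaI–SfoI segment before making any mutants. But my markers are URA3 and TRP1, so neither plasmid has the LEU2 fragment, and there is nothing to remove. I will put one amber codon into each construct using the backbone as it stands, keep the parent as a control, and test a few with and without Bpa.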